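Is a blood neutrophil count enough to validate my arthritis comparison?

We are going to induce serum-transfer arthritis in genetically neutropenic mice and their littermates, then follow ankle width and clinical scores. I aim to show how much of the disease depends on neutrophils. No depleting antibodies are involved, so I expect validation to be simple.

Count monocytes as well as neutrophils, in absolute numbers, in both blood and joints. In mice with TPA dermatitis, near-total depletion by murinized anti-Ly6G increases blood monocytes. That may reflect the antibody's Fc or the severity of neutrophil loss, so avoiding antibodies does not guarantee that you avoid the problem. Your line needs its own check.

Bleed before induction and during disease, and spike endpoint joint digests with counting beads. Compare with arthritic littermates. Don't rely on frequencies, because a missing population inflates the remaining fractions.

If monocytes are elevated, your genotypes differ in two populations, and scores alone cannot separate their contributions. A comparison worth trying is rat 1A8 versus its isotype in normal littermates. In the skin model it depletes less deeply without a detectable monocyte gain. In arthritis you would have to demonstrate substantial endpoint joint depletion and stable monocytes, then read both experiments together, allowing for surviving neutrophils.

If your mutants lack neutrophils and their monocyte numbers match with good precision, proceed with the littermate comparison.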